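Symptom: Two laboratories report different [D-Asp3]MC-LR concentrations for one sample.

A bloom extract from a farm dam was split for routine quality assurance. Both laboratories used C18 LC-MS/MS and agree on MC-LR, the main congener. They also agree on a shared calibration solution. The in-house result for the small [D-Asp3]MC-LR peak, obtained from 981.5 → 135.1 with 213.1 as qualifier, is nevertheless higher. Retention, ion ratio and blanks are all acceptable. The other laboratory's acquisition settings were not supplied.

**Possible cause:** The in-house transitions also detect dmAdda isomers, which can accompany MC-LR. They lack an Adda backbone methyl, yet can match the analyte in retention and in both fragments. Recalibrating will not remove their contribution.

**Test:** Rerun the dam extract itself, because clean solutions will look normal. From precursor 981.5, acquire 539.3, 375.2 and 135.1, and calculate a concentration from each against the authentic standard. Suspect hidden isomers if the first two agree and 135.1 exceeds them. Also acquire the counterparts shifted by 14 Da, at 553.3, 361.2 and 585.3. Peaks in all three beneath the analyte support the diagnosis. These variants are not reliably abundant, so look elsewhere if both tests are negative.

**Remedy:** Adopt 539.3 as quantifier and 375.2 as qualifier, with 599.4 for confirmation. Ensure resolution from [Dha7]MC-LR, which shares 539.3 and runs near MC-LR. Validate these weaker transitions and their quantitation limits locally, extending dwell times or concentrating extracts as needed. Relabel earlier results based only on 135.1 as summed isomers.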